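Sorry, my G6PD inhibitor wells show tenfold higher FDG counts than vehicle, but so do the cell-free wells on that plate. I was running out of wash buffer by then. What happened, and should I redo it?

Almost certainly, those wells were underwashed and kept some radioactive medium, since cell-free wells can't take up FDG. Yes, redo it, because carryover that large is too variable to subtract.

- Set aside enough ice-cold PBS for three quick washes per well (1 ml each for 12-well plates), plus 50% spare, and aspirate completely each time.
- Intersperse vehicle, inhibitor and blank wells so that washing order can't mimic a drug effect.
- Include cell-free wells with and without inhibitor, and count the final wash. If it's still hot, add another wash. If only the inhibitor blanks stay high, look for precipitate and lower the concentration.

You can trust the comparison once blanks are down to a few percent of the vehicle counts.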